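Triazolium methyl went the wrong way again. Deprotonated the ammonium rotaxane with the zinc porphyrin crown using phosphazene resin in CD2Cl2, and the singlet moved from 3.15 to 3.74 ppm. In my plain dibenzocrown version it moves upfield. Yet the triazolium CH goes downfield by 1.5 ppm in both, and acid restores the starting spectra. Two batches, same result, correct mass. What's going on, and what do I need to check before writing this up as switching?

Your best explanation is the porphyrin ring current. The protonated dication probably folds, with the vacant triazolium over the porphyrin face. Switching disrupts that contact, and the methyl loses more shielding than it gains from the crown's benzene rings. Your plain dibenzocrown gives only the gain, hence upfield. Your starting 3.15 ppm favours this, since free triazolium methyls usually appear above 4. The geometry is less certain, as a methyl near the porphyrin's edge after switching would also be deshielded.

Compare the free axle in both states in CD2Cl2 to see which value is anomalous. Check that the CH2 groups flanking the ammonium move upfield by roughly 1 ppm. Then run ROESY on both rotaxane states, looking for crown contacts moving from the ammonium flanks to the triazolium, and for porphyrin contacts to the methyl before deprotonation. A tenfold dilution tests for intermolecular stacking, and a little pyridine-d5 tests whether the freed amine binds zinc.

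The reversible 1.5 ppm CH shift already supports switching strongly. With those crown contacts, I would write it up.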